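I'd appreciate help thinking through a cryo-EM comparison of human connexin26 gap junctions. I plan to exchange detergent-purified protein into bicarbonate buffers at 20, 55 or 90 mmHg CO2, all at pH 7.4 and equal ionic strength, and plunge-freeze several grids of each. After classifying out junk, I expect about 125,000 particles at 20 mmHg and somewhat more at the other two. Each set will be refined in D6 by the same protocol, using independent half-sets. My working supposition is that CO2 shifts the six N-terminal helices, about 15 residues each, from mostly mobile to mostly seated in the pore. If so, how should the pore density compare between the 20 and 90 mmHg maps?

The 90 mmHg map should show clearly stronger, more continuous density for the N-terminal helices, forming a ring of six that narrows the pore in each hemichannel. At 20 mmHg, that density should be weak or fragmented and the pore should look more open.

Seated helices occupy the same position across particles and reinforce on averaging, whereas mobile ones smear out. A change from mostly mobile to mostly seated is a large occupancy difference, and a 15-residue helix is readily visible at moderate resolution.

The smaller 20 mmHg set could mimic this only if it were too noisy to show an ordered helix. With D6 symmetry, 125,000 particles supply about 1.5 million subunit views, so having somewhat more at 90 mmHg should improve resolution only slightly. That gain would also apply across the protein, and would not make one helix appear while its neighbours stayed much the same. With the maps at a common resolution and scaled on the transmembrane helices, expect similar channel walls and distinctly more pore density at 90 mmHg.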